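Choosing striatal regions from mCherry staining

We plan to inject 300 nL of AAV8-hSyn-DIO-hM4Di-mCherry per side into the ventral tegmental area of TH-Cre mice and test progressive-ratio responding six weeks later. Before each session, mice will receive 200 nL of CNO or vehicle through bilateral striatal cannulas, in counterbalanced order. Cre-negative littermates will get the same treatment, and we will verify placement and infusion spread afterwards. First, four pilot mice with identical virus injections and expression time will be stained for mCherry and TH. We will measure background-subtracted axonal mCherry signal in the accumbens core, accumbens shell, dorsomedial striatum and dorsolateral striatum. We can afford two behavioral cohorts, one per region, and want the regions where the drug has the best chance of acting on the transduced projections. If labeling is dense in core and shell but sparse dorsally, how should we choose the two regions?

In your construct, mCherry is fused to hM4Di, so staining in striatal axons reports the receptor protein that has reached them. A separately expressed fluorophore could fill axons without telling you where the receptor went, but that concern doesn't apply here. Staining can't distinguish surface from internal receptor or prove coupling to release, yet there is little reason to expect either to reverse a large difference between ventral and dorsal striatum.

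The pattern also makes anatomical sense. VTA dopamine neurons project heavily to core and shell, whereas dorsal striatum gets most of its dopamine from the substantia nigra. Your pilots match the injection and expression time, so the weak dorsal signal is unlikely to reflect looking too early, and four mice should be enough for a consistent contrast of this size. A sparse projection can still matter for behavior, but you are asking where CNO has the best chance of reaching transduced axons, and receptor abundance bears directly on that.

TH-Cre lines can label some nondopaminergic neurons near the midline. Your TH stain will help you judge that, and it affects what you call the projection more than where you put the cannulas. Core and shell are close enough for an infusion to cross the border, but the small volume and planned checks of placement and spread address how separately you can interpret them. Effects of CNO or its metabolites that don't involve the receptor are covered by the Cre-negative littermates.

Use one cohort for the core and the other for the shell. I'm confident that these are the best choices given that staining, and whether inhibiting either changes progressive-ratio responding is what the cohorts will tell you.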